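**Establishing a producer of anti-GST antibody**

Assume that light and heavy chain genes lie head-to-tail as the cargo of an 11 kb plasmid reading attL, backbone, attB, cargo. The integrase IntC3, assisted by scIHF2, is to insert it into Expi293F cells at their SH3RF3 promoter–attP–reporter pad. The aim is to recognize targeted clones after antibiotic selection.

Under these conditions, most targeted clones incorporate the intact plasmid by way of attL and escape a conventional attB junction assay. Predict the locus accordingly: promoter–attP–backbone–attB–cargo–attL–reporter.

Survey the selected population by promoter-to-backbone PCR for attL insertion and promoter-to-cargo PCR for attB insertion, sizing and sequencing each product. Because the first band could also come from backbone inserted alone, verify both junctions, internal order and copy number in several clones. Where attB insertion is required, build the donor without attL and include the backbone in its map too.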